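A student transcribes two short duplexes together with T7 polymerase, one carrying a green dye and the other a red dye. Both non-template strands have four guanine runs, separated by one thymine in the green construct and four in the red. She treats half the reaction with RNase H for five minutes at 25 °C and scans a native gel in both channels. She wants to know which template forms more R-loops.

**1. Can she compare the signal lost on digestion in each channel?**

No. The displaced strands can fold into G-quadruplexes (G4s), and R-loops containing stable DNA G4s can partly survive mild digestion. Shorter loops increase resistance, so subtraction probably undercounts green more, even in a shared tube.

**2. What should she calculate?**

In each channel of the undigested lane, R-loop % = 100 × (faster shifted band + slower shifted band) / total DNA signal. The faster R-loop is expected to contain a DNA G4, and the slower a DNA:RNA hybrid G4. She should report both, with the transcription time.

**3. How can she tell that both are R-loops?**

Both should vanish when ITP plus GMP replaces GTP, whereas only the slower should vanish with 7-deaza-GTP plus GMP. Both should run well above a G4-only marker, made by slowly cooling untranscribed DNA from 95 °C in 100 mM KCl and 40% PEG-200. Laboratories disagree about resistance, so she should also follow digestion over time at 25 and 37 °C beside that marker.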